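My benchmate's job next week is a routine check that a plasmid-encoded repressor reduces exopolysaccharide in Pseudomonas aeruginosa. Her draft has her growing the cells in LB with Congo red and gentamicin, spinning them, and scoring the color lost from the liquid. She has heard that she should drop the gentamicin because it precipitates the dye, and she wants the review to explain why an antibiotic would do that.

The likely reason is charge: gentamicin carries several positive charges and Congo red is negative, so they probably pair into an insoluble complex. The precipitation itself does occur in LB, and is known from everyday assay work rather than a controlled experiment. Because the solid pellets with the cells, her draft would count it as polysaccharide binding. Removing the antibiotic works whether it acts alone or with help from salts or pH. She should keep gentamicin in her maintenance cultures and strike it from all assay cultures and controls.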